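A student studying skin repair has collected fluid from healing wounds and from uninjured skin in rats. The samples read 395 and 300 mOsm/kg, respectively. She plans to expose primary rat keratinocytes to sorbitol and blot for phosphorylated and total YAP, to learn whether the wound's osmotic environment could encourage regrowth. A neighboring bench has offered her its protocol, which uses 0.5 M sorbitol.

1. Which concentration should she use, and why?

She should use about 0.1 M, because added sorbitol in mM approximates the osmolality difference, here 95 mOsm/kg. Mouse colon recovering from DSS colitis shows a similar rise. Such mild stress can reduce YAP phosphorylation, whereas the usual 0.2 to 0.5 M increases it. The borrowed protocol could reverse her conclusion.

2. How should she test for the mild response?

She should add 222 µL of 1 M sorbitol in medium to 2 mL, give controls equal plain medium, and harvest after 20 minutes. Activation would appear as less phosphorylated YAP relative to total, supported by more CTGF and CYR61 RNA. Deleting OXSR1 should eliminate both changes, while depleting NLK should preserve the phosphorylation decrease.

3. Can she assume that keratinocytes behave this way?

She cannot, because the evidence is sparse, comes from transformed lines, and is inconsistent across laboratories. She should compare 0, 0.05, 0.1, 0.2 and 0.4 M at matched density and time, then test other durations.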